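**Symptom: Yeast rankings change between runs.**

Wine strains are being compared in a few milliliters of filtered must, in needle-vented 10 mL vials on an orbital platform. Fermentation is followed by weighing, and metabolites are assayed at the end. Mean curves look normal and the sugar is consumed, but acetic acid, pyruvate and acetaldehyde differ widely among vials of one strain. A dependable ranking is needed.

**Likely cause:** Although agitation ought to even things out, it makes vials this small less consistent, probably by bringing in oxygen. It also shifts the chemistry. An agitated 5 mL fill usually yields less acetic acid, whereas an agitated 3 mL fill accumulates much more acetic acid and acetaldehyde than wine contains. Both can reproduce the mean CO2 curves of bigger shaken vessels.

**Remedy:**

1. Turn off the platform and use 5 mL of must. Of the arrangements tested, this repeats best.
2. Add 2 × 10⁶ viable cells/mL, cap tightly, insert a 26G needle and hold at 24 °C.
3. Weigh two or three times a day, and compare metabolites only once sugar is under 1.5 g/L.

**Verification:** Findings differ among laboratories, so run four strains in six replicates under your old and new conditions. Calculate each trait's coefficient of variation (100 × standard deviation / mean) within strains, then average across strains. Total these separately for kinetics and metabolites, and favor the lowest totals. Look for roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.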